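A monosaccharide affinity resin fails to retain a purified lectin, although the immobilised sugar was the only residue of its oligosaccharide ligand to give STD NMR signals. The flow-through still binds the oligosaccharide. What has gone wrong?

Most likely the monosaccharide alone binds too weakly. STD reports proximity to protein protons, not binding energy, so the neighbouring sugar can be silent, even at the linkage, yet be needed for hydrogen bonds or to hold the ligand in shape. The active flow-through argues against denaturation.

In order of likelihood:

1. The epitope is incomplete. Immobilise the whole oligosaccharide or a glycoprotein carrying it.
2. Coupling has masked an essential hydroxyl or crowded the sugar. Use the correct anomeric glycoside on a longer spacer.
3. The resin is poorly substituted or overloaded. Check its capacity with a known lectin.

To distinguish these, compete oligosaccharide binding with the methyl glycoside at 1 to 100 mM. Weak or absent inhibition supports the first, while good inhibition implicates the resin. Test the free oligosaccharide and a linkage isomer alongside. If only the original inhibits, the resin probably needs the neighbouring sugar in that linkage. Running a longer column slowly at 4 °C may rescue weak binding.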